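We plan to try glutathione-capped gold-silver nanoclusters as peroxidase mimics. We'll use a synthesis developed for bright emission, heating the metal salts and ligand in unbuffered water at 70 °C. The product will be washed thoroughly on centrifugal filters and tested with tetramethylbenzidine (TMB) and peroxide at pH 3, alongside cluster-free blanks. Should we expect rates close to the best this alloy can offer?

Best answer: Most people will warn that peroxide slowly colours TMB on its own, but your blanks account for that.

What concerns me is expecting peak performance at one task from a procedure refined for another. Conditions during formation can leave lasting differences in a material, and those that favour the first task may hamper the second.

Your unbuffered mixture will be acidic. For glutathione-capped clusters of gold alone, growth at pH 10 gives about 30 times the TMB activity of growth at the natural pH near 2, although size and ligand content are alike. Since the explanation is unsettled and silver changes the chemistry, I can't promise that carries over. I do suspect that you'll get low rates and undervalue the alloy.

To find out, prepare small parallel batches, leaving one unadjusted and bringing others to about pH 6, 8 and 10 with NaOH before heating. Watch for precipitation and check the final metal ratio. Then compare blank-corrected initial slopes at 652 nm at equal total metal, all at assay pH 3, and scale up whichever synthesis gives the fastest reaction.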